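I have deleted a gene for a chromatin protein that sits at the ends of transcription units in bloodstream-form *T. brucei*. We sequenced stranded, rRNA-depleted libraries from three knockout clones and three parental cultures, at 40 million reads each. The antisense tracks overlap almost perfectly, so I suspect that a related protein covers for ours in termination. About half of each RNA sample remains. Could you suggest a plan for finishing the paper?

Depleted and poly(A)-selected libraries expose different termination defects in these cells. Your data argue against a broad increase like that caused by H4v loss. They leave open local peaks like those caused by base J loss, which are probably swamped because depletion recovers 10 to 100 times more background antisense. Extra reads would not enlarge those peaks.

Before pursuing redundancy, make stranded oligo(dT) libraries from all six leftover samples, adding J-null RNA as a positive control if you can. In both datasets, count each strand in 5 kb windows at 1 kb steps, and express the counts per million mapped reads. Calculate knockout over parent separately for each preparation, and plot the antisense ratios along the transcription units. Check that sense coverage holds steady, then assess terminal peaks and unit-wide increases separately.

If peaks emerge, report them as changes in polyadenylated antisense, and use nascent RNA to distinguish readthrough from altered processing or stability. If both preparations stay flat while the control responds, redundancy becomes worth testing.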